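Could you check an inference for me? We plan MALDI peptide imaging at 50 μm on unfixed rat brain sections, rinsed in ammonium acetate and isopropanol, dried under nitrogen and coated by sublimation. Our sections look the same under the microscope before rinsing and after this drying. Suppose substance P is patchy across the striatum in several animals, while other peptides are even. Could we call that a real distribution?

Your plan has liquid evaporating from soft material whose layout you want to measure. Retreating liquid pulls on pore walls, which is probably why rinsed planarian sections crack under nitrogen or in a desiccator. Their maps acquire false gaps, and they are better taken straight from isopropanol into supercritical CO₂ drying.

That problem requires tissue too weak to bear the stress, however, and yours comes through this very treatment unchanged. There are no drying cracks to account for your patches, and the evenness of the other peptides agrees with that. Keep the nitrogen stream, coat and image as planned, and read reproducible patches as regional differences in substance P signal.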